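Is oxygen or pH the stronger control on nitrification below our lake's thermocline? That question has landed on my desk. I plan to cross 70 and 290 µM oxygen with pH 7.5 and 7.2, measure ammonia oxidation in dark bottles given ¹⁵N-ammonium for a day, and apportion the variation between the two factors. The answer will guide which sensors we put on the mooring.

A small pH effect repeated at both oxygen levels would look convincing, yet could still come from the assay. In one lake with mostly bacterial ammonia oxidizers, acidification lowers initial-fraction ¹⁵NH₄⁺ rates by 10–15% at both these oxygen concentrations, while ¹⁵NO₂⁻ dilution shows no decrease at either.

So I need to test the assumption of constant labeling. I will measure ammonium concentration and ¹⁵N fraction at setup and harvest in all four combinations, then try each one's mean fraction in the rate calculation. I will credit pH only with an effect that outlasts this and repeats in newly drawn water.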